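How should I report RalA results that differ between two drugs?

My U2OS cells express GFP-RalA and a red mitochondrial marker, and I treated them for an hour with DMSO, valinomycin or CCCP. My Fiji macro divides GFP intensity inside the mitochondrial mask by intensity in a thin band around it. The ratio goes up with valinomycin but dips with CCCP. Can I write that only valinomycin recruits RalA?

Not yet. Ral tends to encircle mitochondria after valinomycin but form puncta alongside them after CCCP. Those puncta land in your band, inflating the denominator, so recruitment can look like depletion. Plain overlap would miss them too.

Run line scans for each drug. If peaks are displaced, rescore every group for proximity. Binarize both channels, fix a window size on separate controls, and slide it across each image. Wherever both signals occur, calculate min(m/p, p/m) × (m + p)/(2u) from the mitochondrial (m), RalA (p) and union (u) areas, then average. Check against randomly repositioned puncta, since mitochondrial clustering also increases proximity.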